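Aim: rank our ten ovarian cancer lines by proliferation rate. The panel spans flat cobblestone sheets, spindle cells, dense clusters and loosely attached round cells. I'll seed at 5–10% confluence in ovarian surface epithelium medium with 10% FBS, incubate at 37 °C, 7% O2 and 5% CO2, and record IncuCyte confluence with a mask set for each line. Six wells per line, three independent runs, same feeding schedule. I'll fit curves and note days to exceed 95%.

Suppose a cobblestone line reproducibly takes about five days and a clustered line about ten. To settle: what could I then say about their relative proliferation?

The difficulty is that the IncuCyte measures covered area, which depends on both cell number and the footprint of each cell. Your cobblestone line spreads as a flat sheet, so new cells tend to add area. A clustered line can pack tightly and pile upwards, adding cells with little new coverage. A tailored mask improves the outline but cannot count the cells within it.

That effect could easily account for your whole difference. Going from 5–10% to 95% takes roughly three to four doublings of area. If both lines doubled every 33 hours or so, the cobblestone line would fill the well in about five days. The clustered line would take ten if its footprint per cell fell roughly twelvefold along the way. Compaction and stacking could plausibly supply severalfold of that, and the rest could come from an attachment lag or slow filling of gaps between colonies, to which a 95% endpoint is especially sensitive. These biases would reproduce in every run. Loosely attached round cells add another, because cells lost at feeding look like slow growth.

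You could say that the cobblestone line covers the surface in half the time, but not that it proliferates twice as fast, or even securely that it is faster. To rank the ten lines, count cells at several times during exponential growth, including viable floaters and fully dissociating clusters, or use a DNA assay checked for linearity in each line. Then compare doubling times from the slope of log cell number against time.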